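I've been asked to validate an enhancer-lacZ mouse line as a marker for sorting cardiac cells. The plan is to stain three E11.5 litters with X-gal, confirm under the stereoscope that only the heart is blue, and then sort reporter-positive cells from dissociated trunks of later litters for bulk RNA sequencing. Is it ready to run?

I'd be using the outside appearance of a specimen to vouch for everything inside it. Yet stain can vanish against coloured tissue, or seem part of a stronger patch alongside. The sorter will collect positive cells whether or not I saw them.

Those trunks include liver, whose activity can be missed in a perfectly convincing whole mount, probably because it is blood-red and directly under the heart. I could end up describing erythroblast or hepatic transcripts as cardiac.

Before any sorting, then, this heart-positive line needs sections. I'll embed through graded ethanol and paraffin:alcohol mixtures, omitting xylene because it can dissolve the X-gal product, and cut both organs at 5 µm. With a nontransgenic embryo for comparison, I'll search several liver sections, sinusoids included. The line passes only if the heart is still blue and the liver cells are unstained.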